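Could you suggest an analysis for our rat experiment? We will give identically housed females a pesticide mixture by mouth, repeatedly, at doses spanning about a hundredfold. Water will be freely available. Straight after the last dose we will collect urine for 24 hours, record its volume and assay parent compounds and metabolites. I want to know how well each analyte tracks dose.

Most people would first multiply concentration by volume. In rats kept like yours, that barely improves the dose fit for most polar metabolites and reportedly worsens it for the other analytes.

Plot volume against dose, and report both concentration and amount if it shifts. Otherwise, subtract dose-group means from log concentration and log volume, then regress the first on the second for each analyte. A slope clearly below −0.5 means that converting reduces log-scale scatter, so try amount for that analyte. For all the others, use ng/mL as your dose marker.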